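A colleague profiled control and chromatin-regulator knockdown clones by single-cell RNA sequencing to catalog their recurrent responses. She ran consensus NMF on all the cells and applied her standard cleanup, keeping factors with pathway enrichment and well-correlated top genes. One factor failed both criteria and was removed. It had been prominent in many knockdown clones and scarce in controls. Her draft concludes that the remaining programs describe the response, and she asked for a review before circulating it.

The removed factor recurs across knockdown clones while sparing controls, which is odd behavior for a residual. When cells derepress different subsets of genes, NMF can collect them in a factor that fails both of her filters. She may have deleted the commonest response.

She should restore it and calculate median cell-cell Pearson correlation over its top 20 genes, using the top 5% of cells with nonzero usage. For clones of at least 20 cells, she should also calculate the Spearman correlation between median usage and dispersion, the median distance to the clone centroid in 30 principal components. Both statistics need comparison with factors refitted at the same rank to 30 datasets in which every gene is independently shuffled, keeping the observed dispersions fixed.

Unusually dissimilar cells and an unusually strong positive dispersion correlation would point to an axis of variability. The associations must survive depth matching, hold within the knockdown arm, and find independent support, for example in ATAC peak entropy. Evidence for such axes is still narrow, so mixed results should be reported as unresolved.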